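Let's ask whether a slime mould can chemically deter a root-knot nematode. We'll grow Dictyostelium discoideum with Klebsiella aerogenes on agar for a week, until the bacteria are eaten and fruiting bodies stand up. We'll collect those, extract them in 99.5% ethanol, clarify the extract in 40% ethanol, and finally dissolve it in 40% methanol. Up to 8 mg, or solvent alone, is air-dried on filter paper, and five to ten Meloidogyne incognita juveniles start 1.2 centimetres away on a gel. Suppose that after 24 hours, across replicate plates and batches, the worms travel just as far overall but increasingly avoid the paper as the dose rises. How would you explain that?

Let's start with what the worms do. They cover the same total distance, so paralysis or general poisoning is a poor explanation. What changes with dose is their direction, which suggests that they sense something coming from the paper. A small molecule can diffuse roughly a centimetre through a gel in a day, so a gradient can reach them within the assay. The methanol should evaporate during drying, and the solvent-only paper covers any residue.

Could we be extracting the repellent from Klebsiella? We did grow the two organisms together, but after a week the lawn has been eaten, and we are collecting fruiting bodies that stand above the agar. The harvest should be overwhelmingly slime mould. A bacterial compound would have to survive the week, accompany that harvest and be potent enough to act as a minor contaminant. That is possible, but considerably less likely than activity from the fruiting bodies themselves. An extract of bacteria grown alone would be a useful check when we come to identify the compound.

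We should also consider whether 8 mg of crude material simply makes an unpleasant osmotic gradient. Extraction in nearly absolute ethanol leaves most salts, proteins and polysaccharides behind, and what remains is diluted as it spreads. Small solutes could contribute right beside the paper at the highest dose, but they are a weaker explanation for graded avoidance at a distance with normal movement.

Our best explanation is that Dictyostelium fruiting bodies contain one or more alcohol-extractable, diffusible compounds that repel Meloidogyne juveniles. Higher doses create a stronger, wider gradient, and the worms steer away by negative chemotaxis. That supports chemical deterrence in this assay, while the identity of the compounds and whether living slime moulds release enough to work in soil remain to be established.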